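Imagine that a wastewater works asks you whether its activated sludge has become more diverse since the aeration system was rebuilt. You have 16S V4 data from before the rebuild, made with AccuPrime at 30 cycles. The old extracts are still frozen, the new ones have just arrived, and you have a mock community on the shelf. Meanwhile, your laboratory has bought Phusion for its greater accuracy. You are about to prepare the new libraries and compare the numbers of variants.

Measure how many chimeras each enzyme makes before you change anything, and use one protocol for both periods. Otherwise, you may credit the aeration system with diversity that was created in your PCR tubes.

Why would a more accurate enzyme do that? Accuracy tells you how often it inserts a wrong base. A chimera has a different origin, in which a strand is left unfinished, anneals to a relative's gene and gets extended. Every base can be copied correctly and the molecule is still false. An enzyme with half the base errors can make many times more chimeras. And while denoising clears away most wrong bases, chimera callers let many hybrids through to be counted as organisms.

So begin by amplifying the mock and some sludge extracts with both enzymes, at 30 cycles and at a couple of lower settings. Note the yields and sequence the products. Then have the computer construct all possible two-parent chimeras from the known mock sequences. Flag each mock read that lies at least three bases closer to a chimera than to any single reference. One hundred times the flagged count, divided by the total count, is your chimera percentage.

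Now take the remaining reads and work out their base error rate, both raw and denoised. Run your everyday caller on the mock too, and ask how many flagged reads it caught. A caller that removes little may just be missing a lot.

Finally, choose on chimeras, denoised errors and usable yield, with as few cycles as will give enough product. If the protocol changes, set a new quality baseline and reamplify those frozen extracts before comparing diversity.

I would expect AccuPrime to make fewer chimeras here, but the evidence is thin, buffers and cycling may contribute, and sludge may show a different gap from a mock. That is why you test it yourselves.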